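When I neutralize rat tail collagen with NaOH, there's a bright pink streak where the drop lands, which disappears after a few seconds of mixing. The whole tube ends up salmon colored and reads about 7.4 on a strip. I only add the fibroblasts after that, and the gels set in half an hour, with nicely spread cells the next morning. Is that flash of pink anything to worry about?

No, that flash is normal. Phenol red turns bright pink above about pH 8.2, so you are seeing a small pocket of alkaline solution before the NaOH mixes in. A few seconds of this won't meaningfully affect the collagen, and your fibroblasts never encounter it because they go in afterward. An even salmon color, a pH of about 7.4, gelation in half an hour and spread cells the next morning are just what you want.

Keep your protocol as it is, with everything on ice and gentle mixing as soon as the base goes in. It is worth noting the NaOH volume you use so that you can add nearly all of it straight away next time, then rechecking with each new collagen lot, since the acidity varies. You would only need to cut back if the whole tube stayed bright pink after mixing.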